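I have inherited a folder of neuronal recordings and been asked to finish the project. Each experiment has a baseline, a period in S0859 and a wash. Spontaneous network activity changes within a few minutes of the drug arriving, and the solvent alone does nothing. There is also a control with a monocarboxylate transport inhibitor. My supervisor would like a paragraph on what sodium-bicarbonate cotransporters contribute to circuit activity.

A quick write-up would credit the transporters with something that lost GABA-A signalling could produce by itself. S0859 at 50 µM can eliminate postsynaptic GABA-A responses in minutes and leave glutamatergic currents working. I would expect that to disinhibit a mature circuit, and perhaps to quieten a young one driven by depolarising GABA. Nothing in this folder excludes it. Even a pH trace would not, since both actions could happen together.

My first job is to test the receptors at the concentration, exposure time and tissue age used in these files. The evidence for the block is thin and confined to 50 µM in culture, so I cannot assume its size here. Counting spontaneous inhibitory currents will not do, because they also dwindle whenever a network goes quiet. I will add tetrodotoxin and puff 30 µM isoguvacine before, during and after the drug.

A smaller response could also reflect a changed anion gradient. I will therefore record whole-cell with defined chloride and strong pH buffering, step through several voltages, and fit I = g(V − E_GABA). A gradient change mainly moves E_GABA, whereas receptor inhibition lowers g. The blocked fraction is 1 − g_drug/g_baseline, which I will set against rundown in vehicle.

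If g drops, I will find a gabazine concentration that lowers it equally and repeat the network recording. Should activity change in the same way, the receptors could account for the whole folder.

Then I need evidence that does not involve this drug. I will use knockdown or deletion, verify it by pH recovery, and measure resting pH, chloride and E_GABA without presuming they have moved. If S0859 still works in a knockout, its effect does not need that isoform, though others might contribute.

I will name the transporters only if a manipulation that spares GABA-A conductance reproduces the change. Today's paragraph will read: "S0859 altered network activity. We have not distinguished GABA-A inhibition from cotransporter inhibition."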